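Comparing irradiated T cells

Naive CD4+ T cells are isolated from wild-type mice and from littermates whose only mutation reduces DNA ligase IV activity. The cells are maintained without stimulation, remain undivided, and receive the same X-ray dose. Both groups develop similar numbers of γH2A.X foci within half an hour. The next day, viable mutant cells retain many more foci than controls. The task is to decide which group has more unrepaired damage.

The mutant does. Caution is needed when dividing T cells lack Apex1, because uncut abasic sites and poor proliferation can leave damaged cells dimmer than their strongly stained healthy counterparts. That pattern is not consistent across laboratories and should be checked by measuring lesions directly.

In this example, neither population divides, and radiation creates breaks without any need for enzymatic incision. Ligase IV seals those breaks. Count foci per nucleus, subtract each genotype's unirradiated background, and divide the late count by the early count. The larger remaining fraction indicates slower double-strand break repair.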